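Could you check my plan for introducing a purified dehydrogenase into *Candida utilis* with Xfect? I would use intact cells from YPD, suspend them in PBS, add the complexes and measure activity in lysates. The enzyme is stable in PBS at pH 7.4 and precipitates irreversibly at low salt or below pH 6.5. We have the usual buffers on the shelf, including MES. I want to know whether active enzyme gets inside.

PBS is the right choice for this protein. It becomes a handicap in *C. utilis* when the cargo tolerates salt-free MES at pH 6.0 and you need strong delivery. With β-galactosidase, for instance, the standard PBS procedure yields less than half the total activity of early-log cells in that buffer. Your dehydrogenase, however, would precipitate from either the lack of salt or the pH, leaving you without usable enzyme to deliver.

Proceed as follows.

1. Grow the yeast in YPD and collect it below an OD600 of 1. Keep the walls on, as you intended, since Xfect can bring even tetrameric β-galactosidase into intact cells of this species.
2. Wash the cells and suspend them in PBS, pH 7.4, at 4 × 10⁷ per mL.
3. Mix the dehydrogenase with Xfect at the manufacturer's dose and volume, keeping salt and pH within the enzyme's stable range. A few micrograms of protein is a reasonable starting amount. Allow 30 minutes at room temperature.
4. Set up one control with enzyme but no Xfect, and another with untreated cells to measure the yeast's own dehydrogenase activity.
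5. Expose the cells for 60 minutes at 25°C, then wash with PBS.
6. Treat them with 1% trypsin in PBS for 5 minutes at 37°C, because washing alone leaves cargo on the surface. Check on a sample of free enzyme that this digestion destroys its activity.
7. Wash the trypsin away thoroughly, lyse equal numbers of cells in PBS, and assay.

Activity above both controls after an effective digestion indicates that Xfect has brought working enzyme inside. That includes any enzyme in endosomes or vacuoles, so a claim about the cytosol would need a test of function there. Go ahead with intact cells in PBS.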